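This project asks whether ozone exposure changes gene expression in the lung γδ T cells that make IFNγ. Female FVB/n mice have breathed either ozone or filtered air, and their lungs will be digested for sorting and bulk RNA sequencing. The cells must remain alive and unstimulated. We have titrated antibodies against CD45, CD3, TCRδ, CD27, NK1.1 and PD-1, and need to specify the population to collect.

The customary choice would be an NK1.1⁺ gate, which enriches IFNγ producers in C57BL/6J mice. In FVB/n the association reverses, and NK1.1 is higher on CD27⁻, IL-17-biased cells, especially the abundant lung Vγ6⁺ subset. Our libraries would probably represent mostly those cells.

We will therefore collect live, single CD45⁺ CD3⁺ TCRδ⁺ CD27⁺ lymphocytes, whatever their NK1.1 signal. A fluorescence-minus-one control will define CD27 positivity, and CD27⁻ cells will provide the IL-17-biased reference. We will not require double positivity, which sacrifices cells without a demonstrated benefit. Lungs will be pooled within each replicate, allowing for roughly 5,000 γδ T cells per lung, only a minority of them CD27⁺.

Because evidence for the reversal is limited, a pilot will plot NK1.1 against CD27 in both exposure groups. It will also check the collected fraction for CD3-bright, PD-1-high cells, which suggest Vγ6⁺ carryover. Spare aliquots will receive PMA, ionomycin and brefeldin A for three hours before IFNγ and IL-17A staining. We will describe the sequenced population as IFNγ-biased, since CD27 only enriches.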